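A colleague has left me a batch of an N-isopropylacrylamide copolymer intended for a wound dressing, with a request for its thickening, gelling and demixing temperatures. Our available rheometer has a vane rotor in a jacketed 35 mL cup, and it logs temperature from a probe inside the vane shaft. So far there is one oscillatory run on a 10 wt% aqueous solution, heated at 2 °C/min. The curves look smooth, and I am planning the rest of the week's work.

A quick answer from this file could put thickening too low and then wrongly call it gelation. Heat travels from the jacket through the solution to the shaft, just as it would to a bob, so my probe may be the last thing to warm. Displayed minus actual temperature should be about the ramp rate multiplied by (liquid lag time − probe lag time). An extra minute of probe lag would cost me 2 °C. This mechanism has not been established, and results elsewhere go both ways, so I have to measure the direction myself.

Most of my effort therefore goes into ramps at 0.2, 0.4, 1 and 2 °C/min, all at 5 rad/s, with a fine thermocouple in the solution clear of the blades. I will trust only the slow end where the G′ upturn no longer shifts. If it keeps shifting, I will slow down further. Each ramp gets new solution, since associations linger after cooling.

Next I will check that the upturn is unchanged at 1 and 30 rad/s, and enter it as the pre-gel onset.

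For gelation, I need sweeps at fixed temperatures to find where tan δ is flat across frequency. That phase angle, in radians, gives n = 2δ/π. I can then mark the slow ramp where G′/cos(nπ/2) equals G″/sin(nπ/2). With n well above 0.5, the plain crossover would come late.

I will get the cloud point by turbidity, without assuming its rate trend applies to the vane. Provided the gel forms first, I will graph [G″²/(G′T)]^(2/3) versus 1/T, using kelvin, and fit just the final linear portion between gelling and clouding. Earlier points are affected by growing clusters. Inverting the value of 1/T where the line hits zero estimates the spinodal. Finally, I will compare that with the local dip in G″, which fast heating may have erased from the original file.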